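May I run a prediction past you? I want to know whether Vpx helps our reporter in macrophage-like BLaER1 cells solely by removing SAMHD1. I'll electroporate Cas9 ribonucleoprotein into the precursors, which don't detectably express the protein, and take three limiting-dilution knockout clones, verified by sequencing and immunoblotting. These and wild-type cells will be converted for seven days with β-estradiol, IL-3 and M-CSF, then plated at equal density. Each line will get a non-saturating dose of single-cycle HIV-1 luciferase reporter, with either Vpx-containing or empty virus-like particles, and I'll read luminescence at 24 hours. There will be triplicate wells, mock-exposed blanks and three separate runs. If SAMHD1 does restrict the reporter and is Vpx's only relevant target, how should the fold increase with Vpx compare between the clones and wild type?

Let's follow a cell from the start. As a dividing precursor, it has plenty of dNTPs and no detectable SAMHD1, so losing the gene should cost it little. The Cas9 and the stress of electroporation are long gone once a clone has grown. During the seven days of conversion it stops dividing and becomes macrophage-like. A wild-type cell now makes SAMHD1 and depletes its dNTPs, while a knockout cell keeps a larger pool.

That raises one point about verification. A precursor blot would be blank whatever the genotype, so we need to blot converted cells beside converted wild type. With disruption of both alleles also confirmed by sequencing, a hidden functional copy is unlikely.

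Now the particles arrive. In wild type, Vpx sends SAMHD1 for degradation over a few hours, dNTPs rise and reverse transcription speeds up. With empty particles, it remains slow. In a knockout, reverse transcription is already unrestrained by SAMHD1, and Vpx has nothing relevant to remove. Is 24 hours too soon to see this? It is early for macrophages and may affect the size of the wild-type ratio, but it allows enough time for luciferase expression. We just need the empty-particle signal to clear the blanks before quoting an exact fold.

Could the knockouts be so permissive that a ceiling hides a second Vpx effect? The non-saturating dose guards against that, provided it holds for the clones too. Clonal differences in absolute brightness largely divide out, because each line is compared with itself.

We should therefore see a clear increase with Vpx in wild type, plausibly severalfold or more, and a ratio near one in all three clones. Without Vpx, the clones should already be brighter than wild type, roughly at or above its Vpx-treated level. A reproducible boost remaining across the clones would point to an additional, SAMHD1-independent action.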